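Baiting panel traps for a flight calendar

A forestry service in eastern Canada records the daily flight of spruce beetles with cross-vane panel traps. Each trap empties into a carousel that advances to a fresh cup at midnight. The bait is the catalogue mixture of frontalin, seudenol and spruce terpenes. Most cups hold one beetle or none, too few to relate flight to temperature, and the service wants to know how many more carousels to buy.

Extra instruments multiply cost while leaving a weak attractant unchanged. Pheromones vary geographically, and even a regional product may miss the local signal. First obtain the population's emission profile and copy it, allowing familiar ingredients to drop out. In New Brunswick this means MCOL, seudenol and spruce terpenes without frontalin, which can raise catches severalfold. That expectation rests on limited funnel trapping, so verify it on panels. Randomize the catalogue bait, the local blend, and the local blend plus frontalin within blocks, keeping terpenes constant. Size the purchase from the winner's catch.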